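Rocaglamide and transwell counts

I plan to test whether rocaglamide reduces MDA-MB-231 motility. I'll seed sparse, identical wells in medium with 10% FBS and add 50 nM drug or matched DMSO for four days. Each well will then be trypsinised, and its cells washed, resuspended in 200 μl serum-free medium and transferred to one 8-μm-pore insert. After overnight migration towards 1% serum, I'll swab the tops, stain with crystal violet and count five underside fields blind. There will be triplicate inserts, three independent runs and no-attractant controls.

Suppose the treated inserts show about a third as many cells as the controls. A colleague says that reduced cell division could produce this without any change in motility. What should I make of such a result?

Let's follow the cell numbers. The wells start equal, but we transfer each whole well four days later without counting it. The underside count is the number loaded multiplied by the fraction that crosses, so we need to know both.

Could division during the overnight assay explain the result? With a doubling time of roughly 30 hours, controls could increase at most about 1.5-fold, and less in low serum. That falls well short of threefold.

The pretreatment is another matter. In 96 hours, sparse controls can double about three times, so 10,000 cells become roughly 80,000. If the drug merely halves the growth rate, we get about 28,000, already a third as many. Rocaglamide inhibits translation initiation, and slowing of that size or more is quite plausible at 50 nM. Any death widens the gap, and no-attractant controls won't reveal the unequal loading as such.

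So your colleague is right: we could get this whole result with unchanged motility, and it would not demonstrate a migration defect. We should count viable cells after washing and load equal numbers per insert, plating a parallel aliquot to check attachment and overnight survival. A shorter pretreatment would also limit general sickness. A deficit that persists then would support reduced migration.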